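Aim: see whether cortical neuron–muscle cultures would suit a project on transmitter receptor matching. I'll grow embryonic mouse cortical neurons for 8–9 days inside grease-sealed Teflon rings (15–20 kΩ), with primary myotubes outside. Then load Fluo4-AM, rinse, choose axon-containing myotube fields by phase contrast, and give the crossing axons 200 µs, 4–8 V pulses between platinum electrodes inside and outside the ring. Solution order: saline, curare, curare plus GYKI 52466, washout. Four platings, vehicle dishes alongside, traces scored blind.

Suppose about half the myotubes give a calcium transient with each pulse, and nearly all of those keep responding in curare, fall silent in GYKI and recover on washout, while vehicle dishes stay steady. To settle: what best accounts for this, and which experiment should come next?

The best explanation is that cortical axons have formed functional glutamatergic contacts that excite the myotubes through AMPA receptors. Next, puff AMPA onto responding and uncontacted myotubes, with and without GYKI, recording membrane potential in tetrodotoxin to silence the axons. This tests whether the muscle itself carries the receptors and whether sensitivity follows contact. Afterwards, stain those dishes for GluA1 beneath the terminals.

Persistence in curare argues against nicotinic transmission, while block by GYKI points to AMPA receptors. Recovery on washout and steady vehicle dishes exclude rundown or bleaching as the cause of the silence.

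Could the pulse be exciting myotubes directly through the bath? Most of the voltage drops across the high-resistance grease seal, where the axons cross, leaving little field outside. More decisively, a directly stimulated myotube would keep firing in GYKI, and nearly all of these stop. Current spread therefore cannot explain the responses.

On this result, the cultures suit the receptor-matching project.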